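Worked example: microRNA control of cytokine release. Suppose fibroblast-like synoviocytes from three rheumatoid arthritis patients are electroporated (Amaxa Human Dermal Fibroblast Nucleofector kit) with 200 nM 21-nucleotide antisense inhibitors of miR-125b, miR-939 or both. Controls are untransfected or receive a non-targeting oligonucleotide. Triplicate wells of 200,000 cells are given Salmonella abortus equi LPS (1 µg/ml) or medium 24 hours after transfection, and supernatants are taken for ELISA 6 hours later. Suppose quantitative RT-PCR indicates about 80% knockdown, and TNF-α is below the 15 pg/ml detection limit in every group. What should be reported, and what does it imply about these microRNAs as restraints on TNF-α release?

A result below the detection limit in every group first raises the question of whether the cells could have responded. Electroporation kills some cells and stresses others, and untransfected controls that are also negative cannot exclude this. To conceal substantial release, however, the damage would have to be severe. Assuming roughly 1 ml of medium, 200,000 cells need to release only about 15 pg to reach the limit, so losing half of them would hide only a marginal response. Fibroblasts generally tolerate this kind of nucleofection, they have 24 hours to recover, and the LPS dose is strong. Near-complete loss of responsiveness in all three cultures is unlikely. There is also no need to invoke it, because cultured synovial fibroblasts normally respond to LPS with IL-6 and IL-8 while releasing little or no TNF-α. Measuring IL-6 in the same supernatants would readily confirm this.

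The extent of inhibition is a second consideration. About a fifth of each microRNA apparently remains, and antisense carried into the RNA extract can interfere with RT-PCR, making 80% an approximate figure. Nevertheless, 200 nM delivered by electroporation should give substantial inhibition, and relieving a dominant restraint would be expected to allow some release. Six hours is a suitable interval for detecting it.

The report should state that TNF-α was below 15 pg/ml in all groups from all three patients, with or without LPS, despite an apparent knockdown of about 80%. The values should not be entered as zero or used to calculate fold changes. Inhibiting miR-125b, miR-939 or both was not sufficient to permit detectable release under these conditions, which argues against their being the main restraint. It leaves open a contribution below the detection limit, or one masked by other controls on TNF-α transcription, mRNA stability or translation.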